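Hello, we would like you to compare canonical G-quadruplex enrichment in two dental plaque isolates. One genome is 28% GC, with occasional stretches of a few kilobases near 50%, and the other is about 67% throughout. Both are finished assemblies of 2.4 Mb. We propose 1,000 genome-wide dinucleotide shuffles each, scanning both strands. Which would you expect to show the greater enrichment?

Unequal genome sizes often complicate such comparisons, but yours match.

They do differ in how evenly the raw material for a hit is spread. If a score responds to such a trait, the sample possessing it wins without needing any of the property under study. In games scored on simultaneous button presses, for instance, pairs who just hurry look cooperative, because quick reactions bunch together.

I therefore expect your low-GC isolate to look more enriched, even with far fewer motifs. Its richer stretches can yield chance motifs that become very rare once their guanines are dispersed, while shuffling changes little in the uniform genome. You might then wrongly infer that the first organism favours quadruplexes.

That lead will probably shrink or vanish under a null that keeps kilobase-scale G-rich patches in place, as even very large excesses can. We suggest adding 1,000 dinucleotide shuffles within 1-kb windows for each isolate, with a 200-bp repeat for sensitivity. We will send observed counts and all the null means, and you should use the 1-kb results to compare the isolates.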